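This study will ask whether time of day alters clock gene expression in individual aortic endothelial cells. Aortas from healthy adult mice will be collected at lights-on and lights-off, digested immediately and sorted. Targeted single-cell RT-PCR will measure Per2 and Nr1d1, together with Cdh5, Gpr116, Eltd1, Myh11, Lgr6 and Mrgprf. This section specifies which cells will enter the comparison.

Smooth muscle cells from each digest will provide a Myh11 reference. This muscle transcript appears at low levels throughout fresh mouse aortic endothelium in this assay, so exclusion on detection would eliminate the study population. We make no assumption about its origin.

Provided the distributions separate clearly, Cdh5-positive cells will qualify when Myh11 is undetected or its abundance lies below the gap. Overlapping cells will be flagged as ambiguous. The qualifying population will enter the comparison if it expresses endothelial Gpr116 and Eltd1 while the muscle genes Lgr6 and Mrgprf are low or absent.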